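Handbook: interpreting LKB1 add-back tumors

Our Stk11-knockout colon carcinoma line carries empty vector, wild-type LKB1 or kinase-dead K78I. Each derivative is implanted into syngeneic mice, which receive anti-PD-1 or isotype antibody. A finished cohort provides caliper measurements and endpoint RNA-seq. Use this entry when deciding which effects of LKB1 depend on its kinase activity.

Split results arise because K78I reportedly retains roughly 10% activity, which can restore near-normal transcription and anti-PD-1 sensitivity without slowing growth.

1. Include inactive D194A at matched protein levels, because K78I cannot test kinase independence. Expect knockout-like transcription.
2. Measure phospho-SIK against empty vector, because residual activity varies.
3. Compare alleles for each phenotype, because requirements differ. Rescue by K78I alone suggests that little activity suffices, while rescue by both supports independence.
4. Treat D194A tumors too, because the evidence is less direct for immunotherapy than for transcription.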